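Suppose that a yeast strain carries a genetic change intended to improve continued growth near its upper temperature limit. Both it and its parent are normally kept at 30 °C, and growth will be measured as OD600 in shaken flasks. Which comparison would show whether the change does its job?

Begin with what produces a reading. A culture starting at density D₀ and completing g doublings in 24 hours reaches D = D₀ × 2^g. With equal starting densities, the ratio between two strains therefore depends only on the difference in their doublings that day.

However, g can depend on the culture's history. A single shift measures it only for cells fresh from 30 °C, whereas continued growth involves cells that come from a hot culture. The two comparisons can disagree. For CEN.PK-derived Saccharomyces cerevisiae in YPD at 40 °C, replacing ERG1 with its Kluyveromyces marxianus counterpart yields no detectable density advantage until daily passage three. Whether other systems show a delay, and of what length, remains open, so follow the whole series.

The design must thus hold D₀ and the interval fixed while time in the heat accumulates. Take five independent cultures per strain, at a temperature where the parent struggles but grows. Read them every 24 hours, reseed each at OD600 0.1 in fresh medium, and apply a two-sided Welch's t-test per passage. Decide after about seven passages, when D has stopped drifting.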